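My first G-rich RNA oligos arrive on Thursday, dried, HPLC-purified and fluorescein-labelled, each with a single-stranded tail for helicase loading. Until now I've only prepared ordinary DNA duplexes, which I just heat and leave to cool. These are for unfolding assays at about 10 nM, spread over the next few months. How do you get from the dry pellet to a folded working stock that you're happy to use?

I'd keep a concentrated frozen stock and fold a small aliquot on each assay day. The main differences from your duplexes are adding potassium, folding dilute and avoiding RNases.

1. Spin down the pellet and dissolve it to 100 µM in RNase-free 10 mM Tris, pH 7.5, with 0.1 mM EDTA. Leave out potassium to limit aggregation.

2. Check the concentration at 260 nm, correcting for fluorescein. Store small aliquots in low-binding tubes at −80 °C, protected from light.

3. Dilute to 1 µM in the same buffer plus 100 mM KCl. Omit magnesium, which cleaves hot RNA.

4. Heat at 90 to 95 °C for three minutes, then cool to room temperature over about an hour.

5. Check the first batch of each oligo on a 12 to 15% native gel, with 10 mM KCl in the gel and running buffer. You want one sharp band, typically running ahead of a marker annealed to its complement. A downward smear suggests degradation. Slower bands suggest multimers, so refold at 0.2 µM or snap-cool on ice. If they persist in a trapping assay, measure unfolding from the loss of the intramolecular band as a fraction of the whole lane, since multimers can supply the duplex while that form stays folded.

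6. Dilute to 100 nM in potassium buffer for a tenfold working stock.

This assumes intramolecular quadruplexes, as four-stranded ones usually need much higher concentrations and longer incubation for a good yield. Confirm folding once by UV melting at 295 nm, and check that your imager detects a 10 nM sample before using any helicase.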